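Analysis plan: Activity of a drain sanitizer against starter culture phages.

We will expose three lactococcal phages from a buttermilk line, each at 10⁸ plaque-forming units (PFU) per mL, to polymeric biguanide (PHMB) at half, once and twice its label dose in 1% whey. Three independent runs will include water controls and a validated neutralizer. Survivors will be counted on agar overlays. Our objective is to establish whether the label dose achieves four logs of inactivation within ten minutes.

Plaque loss alone may overstate inactivation despite validated neutralization, because PHMB can gather infectious particles into clusters that each count once. We will therefore sample at 0, 2, 10, 20 and 30 minutes and calculate separate titers from consecutive tenfold dilutions.

If dilutions repeatedly disagree beyond counting error, or titers repeatedly rebound beyond control scatter, we will declare inactivation unquantifiable. The highest well-supported titer from ten minutes onward will represent minimum survival. Otherwise, we will report log₁₀(control titer ÷ treated titer) as PFU reduction. Since evidence for clustering is only qualitative, we will seek electron microscopy before claiming kill.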